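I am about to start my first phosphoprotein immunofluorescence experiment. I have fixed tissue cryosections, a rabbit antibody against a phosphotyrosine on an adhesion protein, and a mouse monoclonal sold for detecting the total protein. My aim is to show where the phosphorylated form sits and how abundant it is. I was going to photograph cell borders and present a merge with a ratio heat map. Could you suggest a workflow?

Begin by treating the phospho-channel as a separate measurement, because a "total" antibody may not see every form in fixed tissue. In developing mouse heart, vinculin pY822 forms mainly cytoplasmic puncta, while the monoclonals V9131 and V4505 show adhesions and miss those puncta. Epitope concealment is one possible explanation. Your pair may behave differently, so test it.

First, verify the phospho-stain by removing its target. Tissue with a non-phosphorylatable mutation is best. Phosphatase-treated sections and a second phospho-antibody are less decisive alternatives.

Next, capture whole cells in thin confocal planes, with independent markers for cell bodies and junctions. Pictures of borders alone could omit the main pool. Inspect the channels separately. Validated signal without a total-antibody counterpart should stay in your analysis.

Then set thresholds from negative controls and measure background-subtracted intensity across each cell. Describe location as the junctional mean divided by the cytoplasmic mean.

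Finally, check abundance with phospho-to-total band ratios on a denaturing blot. Leave out the heat map unless both antibodies demonstrably detect the same pool.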